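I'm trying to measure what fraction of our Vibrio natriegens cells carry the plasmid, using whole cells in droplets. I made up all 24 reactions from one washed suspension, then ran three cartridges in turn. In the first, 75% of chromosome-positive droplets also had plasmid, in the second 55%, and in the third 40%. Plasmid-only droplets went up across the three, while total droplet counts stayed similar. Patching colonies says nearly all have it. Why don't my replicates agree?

Your cells are most likely lysing while they wait. A cell that bursts before partitioning scatters its plasmids and chromosome into separate droplets, so double positives fall and plasmid-only droplets rise with each cartridge. V. natriegens needs salt, and both water and PCR mix are a severe osmotic drop. Even 75% is probably an underestimate, so I'd trust the patching for now.

For the next run:

1. Wash and dilute fresh cells in buffer with about 2% NaCl, spinning gently. Keep them at room temperature and use them promptly, since this species tolerates cold storage poorly.
2. Aliquot the mix without cells. Add cells to just eight reactions, mix gently and generate droplets within a couple of minutes, keeping the delay the same for each cartridge. This only shortens the exposure, so replicates could agree and still read low against patching.
3. Keep the salt carryover small. Adding 0.5 µL to 20 µL contributes about 9 mM NaCl, which is usually tolerated, but check it with control DNA.
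4. Aim for about 5% chromosome-positive droplets or fewer, and correct for chance overlap using the plasmid-positive fraction among chromosome-negative droplets.
5. Include a 0.2 µm filtrate of the suspension to measure DNA that is already free.

The quickest test is to hold cells in mix for 2, 10 and 30 minutes, staggered so they share a cartridge, alongside filtrates taken from the suspension at the start and end. If linkage falls with time in mix while the filtrates stay low, the mix is responsible. If the late filtrate rises, fix the wash buffer. Plasmid-free cells spiked with purified plasmid will show whether your overlap correction works.

If even immediate loading gives low values, confine the cells before they meet the mix. This needs a microwell chip that accepts successive additions. Partly fill the wells with cells in their salty buffer, then add concentrated mix, then oil, so a bursting cell leaves plasmid and chromosome together. It may need adapting for Vibrio, so check that the PCR tolerates the extra salt and the result matches patching.

To stay with droplets, try fixing the cells in ethanol and washing before use, checking that both targets still amplify. Otherwise, plate without selection and patch 100 to 200 colonies onto antibiotic for the carrier fraction. Extracted DNA will give you average plasmid copies per chromosome, but not the fraction of cells carrying it.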